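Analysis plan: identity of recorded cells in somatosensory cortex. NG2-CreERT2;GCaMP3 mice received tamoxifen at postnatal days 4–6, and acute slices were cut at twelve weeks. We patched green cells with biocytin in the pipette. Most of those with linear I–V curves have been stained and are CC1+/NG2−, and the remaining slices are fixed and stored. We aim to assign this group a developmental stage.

Classify these cells as "differentiating (putatively premyelinating) oligodendrocytes, selected by live fluorescence." GCaMP3 fades with maturation, so patching visible cells tends to miss myelinating ones, even three months after induction. Linear curves and CC1 occur at both stages, and our cells most likely lack myelin basic protein (MBP).

We will stain the stored slices for MBP, upgrading a cell to myelinating only if thin confocal sections show filled processes continuous with MBP+ sheaths. Because evidence for the fading is qualitative, we will also check whether anti-GFP reveals myelinating cells that native fluorescence misses.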